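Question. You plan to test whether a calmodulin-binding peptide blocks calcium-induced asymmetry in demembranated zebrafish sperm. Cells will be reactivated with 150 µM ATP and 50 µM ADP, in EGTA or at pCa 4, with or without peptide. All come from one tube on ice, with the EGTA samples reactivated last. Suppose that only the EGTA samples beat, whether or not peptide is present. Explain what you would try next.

Model answer. The obvious worry is that the preparation deteriorated while waiting, but the samples that waited longest are the ones that beat.

More telling is that a single formulation has to support two different biochemical states. When groups operate over different ranges, a fixed setting can fall inside one range and outside the other, so a healthy control proves little. In tests of Candida yeast, for example, a medium chosen for the host cells lets the reference strain cause damage while most vaginal isolates falsely appear harmless.

Here the EGTA samples are the reassuring control, and the calcium samples may be the ones poorly served. We could wrongly decide that pCa 4 inevitably paralyses sperm, or dismiss the peptide without ever having had a waveform for it to alter.

The setting to change is known from observation, although the mechanism is not. In zebrafish, increasing ATP raises beat frequency while reducing the proportion reactivated, particularly in calcium, where 150 µM can be enough to prevent beating. That threshold may vary with the buffer. I would therefore run peptide-free samples at 50, 100, 150 and 200 µM ATP in both solutions, retaining 50 µM ADP for more consistent frequencies. I would record the proportion beating apart from frequency, and select the level with the most steadily beating cells at pCa 4, probably near 50 µM. Then I would repeat all four treatments at that level.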